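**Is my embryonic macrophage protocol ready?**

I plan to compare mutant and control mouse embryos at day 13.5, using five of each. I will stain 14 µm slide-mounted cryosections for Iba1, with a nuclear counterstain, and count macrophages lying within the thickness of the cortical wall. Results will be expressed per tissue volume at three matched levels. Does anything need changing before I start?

**Best answer**

Whenever a specimen is washed before counting, ask what holds the counted objects in place. Anything merely resting against a surface can come away, and its absence then passes for a result. In skin tests, for instance, a loosely weighted microneedle patch can lift out under liquid and make a drug seem unable to cross.

The embryonic brain does contain such a population. Macrophages on the ventricular surface detach and pile up in cryosections, so counting them calls for thick vibratome slices re-embedded in agarose before staining.

That problem requires an exposed cell, however, and yours are inside the wall, held on all sides by tissue. Ordinary cryosections suit that count. Stain the slides as planned, sample your three levels and report cells per volume of wall.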